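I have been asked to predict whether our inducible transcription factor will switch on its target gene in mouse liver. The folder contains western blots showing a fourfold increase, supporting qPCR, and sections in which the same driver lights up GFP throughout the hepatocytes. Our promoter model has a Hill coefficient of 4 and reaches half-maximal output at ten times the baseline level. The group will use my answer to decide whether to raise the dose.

Entering 4 gives about 2% of maximal output, but that assumes every hepatocyte holds the average amount. GFP only tells me where the driver works. If the factor accumulated in a fifth of the cells, they would sit at sixteenfold and nearly 90% output, which could change the dosing decision.

So I first need induced and uninduced sections stained for the factor, matched to the blots in age, dose and timing. I will find every cell with DAPI and measure unsaturated, background-subtracted intensities. If the population shifts together, I can use 4. Otherwise, I will set a threshold from the controls and count the responding fraction, f, in each mouse.

Assuming similar cell sizes and baselines, with the other cells unchanged, responders are at R = 1 + (4 − 1)/f. For promoter response H, my prediction is fH(R) + (1 − f)H(1). I will bootstrap over mice and vary the threshold.

Evidence on how often this happens is thin, so our sections must decide. Without them, I can only offer predictions across plausible fractions.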